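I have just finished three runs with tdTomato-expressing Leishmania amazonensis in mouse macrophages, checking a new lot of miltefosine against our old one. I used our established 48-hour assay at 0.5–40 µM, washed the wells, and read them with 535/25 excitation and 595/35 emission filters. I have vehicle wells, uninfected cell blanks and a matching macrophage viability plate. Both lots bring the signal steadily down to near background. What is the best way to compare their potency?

Fit the IC50s directly from your fluorescence readings. Subtract the uninfected cell background, express inhibition as 100 × (1 − treated signal/vehicle signal), and use nonlinear regression for each lot in each run.

This readout becomes misleading when macrophages are treated with flavonol aglycones, such as fisetin or morin. At tens of micromolar, those compounds can leave extra light that survives washing and looks like remaining parasites, so their IC50s require stained amastigote counts. Your compound is miltefosine, which is not a flavonol and contributes no such fluorescence. Your established assay is suitable, and adding microscopy is unnecessary.

Make sure each curve has points on both sides of 50% inhibition. Then divide the new lot's IC50 by the old lot's within each run, which limits the influence of day-to-day differences in infection. Summarize the three ratios with their uncertainty and judge them against your usual assay variation. Finally, use the viability plate to report CC50/IC50, giving a lower bound if toxicity never reaches 50%.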